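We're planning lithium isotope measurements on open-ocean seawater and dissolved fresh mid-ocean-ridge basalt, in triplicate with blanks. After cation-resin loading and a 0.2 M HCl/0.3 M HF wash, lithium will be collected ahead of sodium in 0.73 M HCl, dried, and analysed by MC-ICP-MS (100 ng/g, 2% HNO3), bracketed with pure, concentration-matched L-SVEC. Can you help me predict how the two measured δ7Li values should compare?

Your two materials naturally differ by nearly 30‰, so the question is whether any step could appreciably erode that gap.

The HCl/HF wash removes aluminium and titanium as fluoride complexes while lithium stays on the resin. Fluoride precipitates could trap lithium, but that is unlikely with a fully dissolved basalt whose magnesium and calcium are already resin-bound. The resin itself fractionates isotopes, releasing lithium-7 first, so excess sea salt could move the peak and clip it. However, 100 ng of lithium needs only about 0.6 mL of seawater, roughly 0.35 milliequivalents, which a suitably sized column handles. Gentle drying and uptake in nitric acid lose essentially no lithium.

The 0.73 M HCl eventually elutes sodium too, which could alter mass bias relative to pure L-SVEC, while calcium stays far behind. Modest carryover might cause errors of tenths of a per mil to around one, far short of the gap. A quick Na/Li check and inspection of the adjoining fractions are sufficient.

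You should measure about +31‰ for seawater and +3 to +4‰ for fresh basalt, making seawater heavier by roughly 27–28‰.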